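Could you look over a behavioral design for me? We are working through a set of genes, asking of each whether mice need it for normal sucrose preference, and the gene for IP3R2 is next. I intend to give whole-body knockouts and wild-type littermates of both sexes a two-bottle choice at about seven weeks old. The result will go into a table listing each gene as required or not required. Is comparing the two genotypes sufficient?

Yes, it is. These mice cause trouble when they are used as animals with silent astrocytes. In ventral tegmental area slices from young adults, most knockout astrocyte somata can still give a reduced, sustained response to norepinephrine. Labs get different results even in wild types, so anyone making a claim about those astrocytes should check their own preparation.

Your table asks only whether the receptor is needed. It is absent from the knockouts whatever calcium signals remain, so you need no imaging.

Decide beforehand what change in preference would matter, and set your group sizes to detect it. Test littermates under the same conditions, blind to genotype, and swap the bottle positions to balance side bias. For each mouse, divide sucrose solution intake by total fluid intake. Then estimate the genotype difference with a confidence interval, accounting for sex and litter.

A clear deficit means that normal preference requires IP3R2, while an interval that excludes any meaningful change means that mice manage without it. Run the comparison as designed, and enter the result as a statement about the receptor.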